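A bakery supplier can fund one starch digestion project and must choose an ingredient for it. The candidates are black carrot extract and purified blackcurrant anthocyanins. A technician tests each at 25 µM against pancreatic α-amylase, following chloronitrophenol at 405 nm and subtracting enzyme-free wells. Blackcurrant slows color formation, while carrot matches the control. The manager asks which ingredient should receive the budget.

**1. Do these data justify dropping carrot?**

No. Black carrot preparations can exaggerate apparent product release enough to cancel modest inhibition, and enzyme-free wells do not correct this. Inhibition by purified blackcurrant pigments shows readily at 405 nm, so the comparison may be unfair.

**2. Which measurement should come before the spending decision?**

Measure both by single-injection calorimetry. Inject enzyme to about 5 nM into 1 mM substrate (S0) at 37 °C, with 0, 25, or 100 µM anthocyanin. Follow baseline-corrected power P to completion, integrating for cumulative heat Q and total heat Qtot. Plot rate, S0 × P/Qtot, against remaining substrate, S0 × (1 − Q/Qtot). Slower rates with similar total heat indicate inhibition. If carrot inhibits at 25 µM only by calorimetry, choose using the calorimetric ranking.

**3. Will carrot's acylated pigments necessarily win?**

No. Laboratories disagree about carrot's potency, and masking may not occur everywhere. Verify both ingredients' anthocyanin content and test them beside cyanidin-3-glucoside under identical conditions.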